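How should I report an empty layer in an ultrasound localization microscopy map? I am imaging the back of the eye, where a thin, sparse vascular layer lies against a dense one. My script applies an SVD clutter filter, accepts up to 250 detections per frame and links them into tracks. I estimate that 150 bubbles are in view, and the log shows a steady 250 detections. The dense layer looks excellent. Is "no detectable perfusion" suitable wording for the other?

Your count sits at its maximum in every frame, which means the software is discarding candidates. It keeps the brightest, and dim bubbles probably lose out to the dense bed, residual tissue and noise. An entire layer can vanish this way, although 250 exceeds your estimate.

That mechanism is inferred, so test it. Process the same recording with unlimited detections, altering nothing else, and look for coherent vessels that stand out from the vitreous. If they appear, the gap was an artifact.

This map will contain too many false positions to quantify. To get usable numbers, suppress the background before localizing. Register the frames, apply SVD, and high-pass filter any remaining tissue signal with a cutoff low enough to spare your slow flow. Subtract the standard deviation of vitreous intensity throughout, then localize each flow direction separately and retain tracks of at least 10 consecutive frames. Counts should now be plausible unaided.

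If the layer stays blank, write "not reconstructed with these settings" while you investigate filtering, plane, sensitivity and perfusion.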